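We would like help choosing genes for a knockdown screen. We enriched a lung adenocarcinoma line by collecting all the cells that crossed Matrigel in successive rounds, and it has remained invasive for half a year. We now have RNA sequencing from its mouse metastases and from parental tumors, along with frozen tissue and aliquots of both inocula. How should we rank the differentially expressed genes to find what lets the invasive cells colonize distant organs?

Before ranking anything, establish whose RNA you sequenced. Your line can remain invasive while harboring many parental-like cells, and they may have founded nearly all the metastases. Your top genes could then reflect ordinary cells adapting to another organ, sending the screen after the wrong biology.

First, compare the inocula by DNA-content flow cytometry, and profile copy number in each sorted peak to find heritable markers of the enriched population. Expression signatures are unsuitable because they change with the surroundings.

Next, measure that population's percentage in the injected aliquot, each primary tumor and each sequenced metastasis, excluding mouse cells. Confirm ancestry with a second marker, since chromosome loss can move a DNA peak.

Then rank genes using metastases dominated by the enriched population, ideally against parental lesions from the same organ. Analyze mixed and parental-like lesions separately.

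If no metastases qualify, or their ancestry cannot be resolved, postpone the screen. Clone the enriched cells, confirm that they invade, and test whether they colonize on their own before looking for the genes responsible.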